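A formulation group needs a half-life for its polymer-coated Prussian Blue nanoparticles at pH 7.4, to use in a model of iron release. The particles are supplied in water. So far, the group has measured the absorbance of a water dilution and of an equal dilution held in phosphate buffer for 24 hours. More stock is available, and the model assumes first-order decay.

Begin with what produces the signal. Blank-corrected absorbance is A = εlc, where ε is the absorption coefficient, l is the path length, and c is the concentration of intact material.

For Prussian Blue, ε depends on pH. Entering pH 7.4 buffer blue-shifts and weakens the band within seconds, reversibly and without consuming particles. Write r = ε(buffer)/ε(water), which is roughly 0.8, and let f(t) be the intact fraction. At equal dilution:

A(buffer, t) / A(water) = r × f(t).

With f(t) = exp(−kt), the group's two readings would give:

k(apparent) = k − ln(r)/t.

At 24 hours, the extra term is about 0.009 per hour. Particles that never decayed would thus be assigned a half-life of about three days. Assuming r = 0.8 is no remedy, since that value rests on one formulation.

Decomposition takes hours, however, so just after mixing ε has already changed while f is still almost 1. Dividing by that reading cancels ε:

A(buffer, t) / A(buffer, 0) = f(t).

The procedure follows from this.

1. Blank with particle-free buffer at the temperature being modeled.
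2. Dilute fresh stock into that buffer, already at temperature, mix, and read within a minute. This is the replicate's A(buffer, 0).
3. Repeat the reading over several minutes. If the decline is rapid, extrapolate to the mixing time.
4. Continue the time course at the same wavelength, ideally the buffer peak near 685–690 nm. Verify steady pH, because the cancellation requires constant ε.
5. Check reversibility by returning a fresh aliquot to the stock's pH, allowing for added volume and avoiding aggregation. Incomplete recovery suggests real early loss.
6. Plot ln f against time. If the plot is straight, its slope is −k and the half-life is ln(2)/k. Otherwise, reconsider the first-order assumption.

This half-life applies to the temperature and dilution used, and it treats absorbance as a proxy for intact material.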